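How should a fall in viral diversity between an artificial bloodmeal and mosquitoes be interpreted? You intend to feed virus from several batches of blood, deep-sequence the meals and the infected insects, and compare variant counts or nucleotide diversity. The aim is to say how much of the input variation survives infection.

Standard practice takes the meal as the true input, but an inflated input exaggerates losses and conceals gains. With clone-derived chikungunya in heparinized sheep blood, amplicon sequencing can give one batch roughly three to five times the variant calls of another, mostly through low-frequency G>U. Nucleotide diversity rises too, and avoiding acoustic shearing is no safeguard. Other systems deserve the same check.

To diagnose it, subsample your existing reads to a common depth. Calculate the frequency of each of the twelve substitution types in every meal and in the mosquitoes sequenced alongside. Look for G>U standing out in a batch. If it is similarly low in all samples, keep the unfiltered baseline.

For an affected batch, no fix has been validated. First try an unaffected meal from the same stock, or the stock itself if it passes this check. Otherwise, try dropping G>U calls in the affected frequency range from meals and mosquitoes alike, which also removes real variants. Present diversity both ways, and report a loss only if both versions show it.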